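When two processes can produce one outcome, losing either may change surprisingly little. Fruit fly memory neurons made to express a bacterial sodium channel can nearly cease firing, yet show normal calcium signals in their axons. Slow depolarisations probably open the calcium channels that spikes ordinarily would.

Similarly, two proteases trim the protein annexin A2 on endothelial cells cultured in serum. Their products are almost equal in size, so a shortened form persists with either enzyme inhibited. Keeping the protein whole takes two inhibitors.

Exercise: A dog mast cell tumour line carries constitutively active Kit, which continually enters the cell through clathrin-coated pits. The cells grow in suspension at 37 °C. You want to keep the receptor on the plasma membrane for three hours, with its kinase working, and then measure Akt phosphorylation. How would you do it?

Solution: Only the normal entrance is described, and shutting it may send traffic through another. Coated pits stand where spikes or the first protease stood. The likely replacement is uptake through cholesterol-rich rafts. Unlike the replacements above, it may also speed things up, destroying receptor so that reduced Akt phosphorylation is falsely attributed to surface residence.

In mouse, rat and human mast cell lines, clathrin blockade alone can deplete mutant Kit within three hours, probably by this diversion. Results are inconsistent across laboratories, and evidence for rescue is thin, so in dog cells it is a suspicion to test.

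Add 50 µM Pitstop 2 against clathrin and 1 µg/mL fresh filipin against rafts simultaneously, for the full three hours. Include vehicle and each drug alone. Stain for Kit, and blot to separate mature from immature receptor. Interpret Akt only if Kit is at the surface and its mature form, corrected for loading, matches vehicle.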